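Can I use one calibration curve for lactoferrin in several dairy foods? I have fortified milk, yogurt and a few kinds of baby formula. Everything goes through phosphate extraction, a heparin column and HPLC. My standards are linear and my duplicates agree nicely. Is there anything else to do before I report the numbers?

Your curve cannot see preparation losses, so spike every product and calculate recovery: 100 × (spiked − unspiked) / added. Ordinary pH 8 phosphate often passes, though results for partially hydrolysed formula vary widely between labs, with the cause untested.

If you get under 90%, combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in pH 6.0 phosphate. Below 100 mg/100 g, consider extracting two or three times. Single-lab evidence suggests that binding withstands this urea, the additives cooperate, and their recovery drops towards pH 8, so verify with new spikes.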